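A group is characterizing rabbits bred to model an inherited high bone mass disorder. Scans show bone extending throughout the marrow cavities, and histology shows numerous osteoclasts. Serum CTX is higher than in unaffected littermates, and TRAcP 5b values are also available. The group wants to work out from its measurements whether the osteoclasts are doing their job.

Measure resorption per osteoclast in culture, using spleen precursors from both genotypes because the mutant marrow is filled. A rough model shows why.

Let N be osteoclast number and r be resorption per cell. At equal clearance, serum CTX scales approximately with N × r. Extra bone surface can raise N enormously, so the product cannot reveal r. This probably helps explain why mice with barely functional osteoclasts can have over twice the normal CTX.

Now let s be TRAP secretion per cell. Serum TRAcP 5b scales with N × s, so dividing the markers gives r/s. That tracks r only if s is unchanged, yet one trafficking defect can lower both.

Counting cells removes that assumption. Differentiate precursors on bone slices with M-CSF and RANKL, piloting doses for rabbits, and count multinucleated TRAP-positive cells in parallel wells. For each animal, calculate r = resorbed area / osteoclast count. If osteoclasts form and the confidence interval for mutant r / control r lies below a margin preset from control variability, resorption is defective regardless of serum.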